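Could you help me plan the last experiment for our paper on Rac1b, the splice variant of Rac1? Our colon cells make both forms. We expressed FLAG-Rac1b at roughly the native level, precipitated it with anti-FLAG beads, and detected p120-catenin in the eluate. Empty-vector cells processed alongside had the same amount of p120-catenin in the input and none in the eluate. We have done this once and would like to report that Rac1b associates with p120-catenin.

Your design supports that claim. Partners can be credited to the wrong isoform when an antibody raised against one form also captures its sister in native lysate, which calls for a pulldown from knockout cells. Your beads recognize FLAG, which endogenous Rac1 lacks, so you do not need that control.

Repeat the experiment with independent lysates, keeping the empty-vector control, and blot inputs and eluates for FLAG and p120-catenin. If the result holds, report that tagged Rac1b associates with p120-catenin, without implying that binding is direct or exclusive to Rac1b.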